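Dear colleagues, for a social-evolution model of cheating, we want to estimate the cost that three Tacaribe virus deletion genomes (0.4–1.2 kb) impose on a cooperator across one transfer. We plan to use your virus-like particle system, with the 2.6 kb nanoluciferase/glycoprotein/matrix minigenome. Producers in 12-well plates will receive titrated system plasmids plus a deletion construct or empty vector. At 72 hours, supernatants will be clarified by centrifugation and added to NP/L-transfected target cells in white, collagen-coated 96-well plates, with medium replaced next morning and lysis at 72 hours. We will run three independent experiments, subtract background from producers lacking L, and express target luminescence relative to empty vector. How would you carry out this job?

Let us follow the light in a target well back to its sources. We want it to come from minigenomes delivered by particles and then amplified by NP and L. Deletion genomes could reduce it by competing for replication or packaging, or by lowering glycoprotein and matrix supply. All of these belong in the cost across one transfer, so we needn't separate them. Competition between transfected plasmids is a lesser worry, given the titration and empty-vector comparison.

But will the targets preserve that cost? A deletion genome cheats by using NP and L that it does not make, which should hurt the cooperator most when those proteins are scarce. We plan to supply both from plasmids in the very cells we read. That could relieve the competition, and 72 hours of assisted amplification could also let a reduced delivery of minigenome catch up with the control. The ratio might then approach one even for a costly cheat, and background subtraction would not restore the difference.

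Can we do without the helpers? Particles carry their own NP and polymerase, and nanoluciferase is bright, so untransfected cells may well give enough light.

We should split each supernatant between untransfected targets, as the primary readout, and NP/L targets, normalising to empty vector within each set. Before fitting the model, we should confirm that the untransfected control signal clearly exceeds the no-L background and falls when the supernatant is diluted. Inhibition that shrinks in the supplemented cells would indicate masking by the helpers.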